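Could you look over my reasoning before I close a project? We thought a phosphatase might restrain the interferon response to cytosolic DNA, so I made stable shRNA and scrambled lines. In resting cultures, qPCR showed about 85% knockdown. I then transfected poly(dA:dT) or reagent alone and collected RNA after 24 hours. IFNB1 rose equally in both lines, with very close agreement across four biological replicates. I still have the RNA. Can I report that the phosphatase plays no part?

First find out whether the phosphatase was still silenced when you harvested. Transfected DNA can bring an shRNA-silenced transcript partly or fully back within a day. Your lines could have converged during the assay, which tight replicates would not reveal.

1. Run the phosphatase, IFNB1 and a stable reference gene on the saved RNA from both lines, mock and stimulated. The stimulated knockdown samples matter most, because the transcript can recover there while staying flat in scrambled cells.

2. Calculate ΔCq as gene Cq minus reference Cq. For the phosphatase, find the remaining fraction, R = 2^−(ΔCq_knockdown − ΔCq_control), separately for each treatment. Your resting value is about 0.15.

3. Test the shRNA-by-stimulus interaction on ΔCq for both genes. Plot all four groups relative to mock-treated scrambled cells to see which line moved.

4. If stimulated R approaches 1, report the IFNB1 result as inconclusive. Follow phosphatase mRNA and protein across times and doses, looking for sustained depletion with a measurable, unsaturated response.

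5. If the transcript rebounds, settle the question with a knockout or a selective acute inhibitor, since neither relies on RNA interference. Also try overexpression, which should blunt induction if the phosphatase is a suppressor.

6. If the protein stays depleted throughout stimulation, rebound does not explain your result. Consider saturation, pathway bypass, redundancy or a true lack of effect.

7. Before assigning any effect to STING, use cGAMP or STING knockout cells, because poly(dA:dT) can also activate RIG-I.

The evidence for rebound is narrow and limited to mRNA, and it has not been proven to cause weak phenotypes. Finding it would not establish interferon feedback either, since impaired silencing or transfection itself could be responsible. One plate of qPCR will tell you whether it happened in your cells.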